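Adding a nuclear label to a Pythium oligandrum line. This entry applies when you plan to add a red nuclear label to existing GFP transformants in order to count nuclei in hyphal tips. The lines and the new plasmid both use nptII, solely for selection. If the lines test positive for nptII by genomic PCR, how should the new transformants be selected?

Marker DNA can outlast resistance. In Phytophthora sojae P7063, a PCR-positive Avr1b-1 knock-out lacking resistance and detectable transcript can be reselected with fresh nptII. Transfer to Pythium isn't established, so run a trial.

1. Subculture several lines drug-free and reject any growing on G418, because weakly resistant P. sojae gives numerous false positives.
2. Require undetectable nptII transcript by RT-PCR, since genomic PCR cannot show expression.
3. Transform with fresh nptII, plating no-plasmid protoplasts on G418 alongside to reveal background.
4. Keep G418 if colonies require plasmid. If no line is clean, switch markers.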